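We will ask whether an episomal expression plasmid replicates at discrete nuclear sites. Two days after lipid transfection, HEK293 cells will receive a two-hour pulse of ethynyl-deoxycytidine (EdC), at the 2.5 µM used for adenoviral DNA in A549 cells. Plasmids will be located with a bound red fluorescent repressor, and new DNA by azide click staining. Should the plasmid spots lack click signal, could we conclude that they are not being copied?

The inference treats absence of a fed tracer as absence of synthesis, using conditions established in another cell type. Yet a tracer reaches DNA only if the cell converts it to a usable form, and lines can differ sharply in this, probably through the selectivity of their kinases. If HEK293 cells supply little activated EdC, replicating plasmids will be scored as silent.

There is specific reason for concern. In HEK293 and HER911 cells, adenoviral DNA replicates without useful EdC labeling. It can be labeled with 5-vinyl-2′-deoxyuridine (VdU), provided that detection uses the intercalating acridine orange–6-methyl-tetrazine (AO-6MT), as ordinary tetrazine dyes fail. Whether either finding extends to a plasmid needs testing.

Please add a pilot in HEK293 with a plasmid whose replication is confirmed by resistance to DpnI digestion. Compare EdC with VdU at up to 50 µM, staining the latter after fixation and permeabilization with fresh 50 µM AO-6MT for four hours at 37°C. Set background with analog-free cells. Interpret dark spots only with a label that makes this known replicating plasmid visible.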